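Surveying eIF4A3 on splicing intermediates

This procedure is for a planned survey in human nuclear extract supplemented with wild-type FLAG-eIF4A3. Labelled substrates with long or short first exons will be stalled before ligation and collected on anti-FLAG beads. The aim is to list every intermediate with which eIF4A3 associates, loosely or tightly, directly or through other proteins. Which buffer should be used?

Mild buffer misleads when eIF4A3 recovery of stalled RNA is read as stable deposition, and 1% Empigen BB is then needed. This survey counts loose association too, so Empigen would remove wanted material.

1. Include the bait during splicing, so that it can join assembling complexes.
2. Bind and wash in mild buffer to preserve weak associations.
3. Subtract tag-only background and normalise to input, since substrates can yield different amounts of intermediate.

Keep the usual mild buffer, and report every intermediate recovered above background as associated with eIF4A3.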